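A protein chemist would naturally assume that a published melting temperature holds in their own buffer. Yet a protein can melt about ten degrees lower in a detergent formulation, probably because detergent binds the greasy surfaces that unfolding exposes. A supposedly gentle storage test then partly unfolds it from the start. Structures held by weak forces can change when an additive surrounds them in excess.

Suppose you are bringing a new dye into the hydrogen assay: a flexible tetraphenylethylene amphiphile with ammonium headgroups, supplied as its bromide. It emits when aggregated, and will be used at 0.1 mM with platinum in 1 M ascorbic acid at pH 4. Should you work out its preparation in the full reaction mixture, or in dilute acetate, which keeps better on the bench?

Choose the full mixture. The aggregate corresponds to the folded protein, and ascorbate to the detergent, so a recipe borrowed from acetate may leave the dye dissolved and apparently inactive. Molar ascorbate does dissolve cationic distyrylanthracene, probably by replacing its counterion. For your dye this is a suspicion to test. Cooling protects the protein, but here the remedy is a better partner anion, whose identity can outweigh ionic strength.

1. Titrate sodium iodide into dye in the actual donor solution, spanning 0 to 25 mM and going higher if needed. Charge-diffuse iodide assembles such dyes far better than bromide, and permits platinum catalysis.
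2. Find where fluorescence yield levels off, and confirm particles by microscopy.
3. Form aggregates quickly and skip annealing, which costs distyrylanthracene about nine-tenths of its activity.
4. Compare hydrogen against a vial given water instead of iodide. Activity should follow assembly.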